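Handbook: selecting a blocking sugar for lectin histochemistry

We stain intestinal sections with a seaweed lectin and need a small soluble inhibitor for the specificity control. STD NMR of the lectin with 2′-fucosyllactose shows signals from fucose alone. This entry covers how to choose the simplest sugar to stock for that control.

1. Keep galactose under consideration, because a residue can be required yet silent when it binds through hydroxyls or positions with overlapping signals.
2. Record matched spectra of 2′-fucosyllactose, its isomer 3-fucosyllactose and methyl α-L-fucoside at 2 mM. The isomer tests the attachment, and the glycoside tests fucose alone.
3. Accept fucose as sufficient if all three bind. If the glycoside fails, retain the parent, since neighbouring contacts probably matter. If only the isomer fails, suspect a clash.
4. Verify blocking on sections, because detectable binding does not establish potency.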